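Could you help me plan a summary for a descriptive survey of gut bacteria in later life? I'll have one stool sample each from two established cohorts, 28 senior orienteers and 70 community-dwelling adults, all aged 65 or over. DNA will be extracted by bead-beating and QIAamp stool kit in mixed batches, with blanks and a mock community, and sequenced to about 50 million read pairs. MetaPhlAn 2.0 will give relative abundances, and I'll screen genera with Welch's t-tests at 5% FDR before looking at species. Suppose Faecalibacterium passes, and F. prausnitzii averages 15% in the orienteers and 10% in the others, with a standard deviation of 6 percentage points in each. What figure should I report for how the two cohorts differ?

MetaPhlAn reports shares of the profiled community, so a higher percentage need not mean more F. prausnitzii cells per gram of stool. That would matter for a claim about bacterial load, but your survey describes composition, and calling the figure relative abundance covers it. Both cohorts also pass through the same extraction in mixed batches, so processing is unlikely to create the gap.

The difference in means is 5 percentage points. Its standard error is 6 × √(1/28 + 1/70), or about 1.34 points. With roughly 50 Welch degrees of freedom, the 95% confidence interval extends about 2.7 points either side. Give the cohort means too, so that nobody mistakes five percentage points for a 5% proportional increase.

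Report that mean relative abundance of F. prausnitzii was 5 percentage points higher in the orienteers (15% versus 10%, SD 6 points in each; 95% CI for the difference about 2.3 to 7.7), or 1.5 times that in the community-dwelling adults.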